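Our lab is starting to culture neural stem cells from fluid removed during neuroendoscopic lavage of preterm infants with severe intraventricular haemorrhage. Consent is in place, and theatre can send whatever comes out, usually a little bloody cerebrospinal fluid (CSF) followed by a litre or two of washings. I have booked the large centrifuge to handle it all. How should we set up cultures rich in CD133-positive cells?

Have the surgeon draw CSF into a 50 mL syringe, with minimal suction, before any Ringer's solution enters, and culture that syringe alone. Despite their volume, washings tend to give cultures with less than half the CD133-positive share, even after three passages. Pooling would probably lower purity, so grow any backup washings separately.

Spin the CSF promptly at 370 × g for 10 minutes. Leave the red cells in, and resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF. Plate on Matrigel, trying several starting densities because none is established. Change the medium at 24–48 hours, and seed later passages at 12,000 cells/cm².

At passage 3, look for roughly 60% CD133-positive cells and no CD45 by flow cytometry, allowing for wide donor variation. The evidence is limited and concerns purity rather than total yield, so check it by growing both fluids from your first donors and staining them at the same passage.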